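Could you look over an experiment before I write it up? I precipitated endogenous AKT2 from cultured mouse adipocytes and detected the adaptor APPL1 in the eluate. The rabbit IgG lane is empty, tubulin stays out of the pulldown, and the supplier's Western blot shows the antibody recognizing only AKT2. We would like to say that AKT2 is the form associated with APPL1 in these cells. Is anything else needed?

An antibody that recognizes one paralog on a Western blot can still precipitate its relatives from native lysate. Your APPL1 could therefore have arrived on AKT1, with the IgG and tubulin controls looking exactly as they do now.

Compare the antibody's target region with AKT1 and AKT3, and get selective detection antibodies for whichever are similar. Blot input, IgG and IP lanes on duplicate membranes for APPL1, AKT2 and those relatives. Do this even for a relative you cannot see in lysate, because the beads may concentrate it.

Your most informative experiment is the identical pulldown from AKT2-knockout adipocytes. Knockdown would leave some bait to capture. If APPL1 and the relatives are in that input but absent from the IP, you can say APPL1 recovery depends on AKT2. If APPL1 and a relative persist above IgG, report the isoform as unresolved, although AKT2 may still participate. Check whether the knockout raised that relative's abundance, which would exaggerate cross-capture. Then pull down each tagged AKT separately at comparable expression.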